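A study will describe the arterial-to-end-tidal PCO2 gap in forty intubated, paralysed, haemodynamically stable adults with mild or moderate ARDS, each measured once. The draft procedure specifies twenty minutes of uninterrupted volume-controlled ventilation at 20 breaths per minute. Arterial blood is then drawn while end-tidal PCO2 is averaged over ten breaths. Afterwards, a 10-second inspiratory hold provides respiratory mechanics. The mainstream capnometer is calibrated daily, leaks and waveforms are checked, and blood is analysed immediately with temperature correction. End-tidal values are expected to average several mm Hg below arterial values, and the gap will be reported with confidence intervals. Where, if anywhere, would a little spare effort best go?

Injured lungs do not empty as one compartment. Poorly perfused regions dilute the expired carbon dioxide, shunt raises the arterial value, and slowly emptying regions tilt the plateau. This would undermine using end-tidal PCO2 as a substitute for arterial PCO2, but here the discrepancy is the quantity being described, so a gap of several mm Hg is no sign of error.

Are all breaths equivalent? A 10-second hold allows extra time for carbon dioxide to accumulate and mix, so the next few end-tidal values could be raised and the gap narrowed. In this procedure, however, the hold comes after both measurements. Each patient is measured only once, so it cannot carry over into a later sample either.

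Do the blood and the gas represent the same moment? They are collected together, and ten breaths span thirty seconds, which is comparable to an arterial draw and smooths variation between breaths. Paralysis removes spontaneous effort, while stable circulation and twenty minutes of unchanged ventilation make appreciable drift over that interval unlikely. Any slow remaining equilibration would move both values in the same direction.

Could the instruments create a gap of their own? Mainstream sampling avoids the dilution and delay of a sampling line, and calibration, leak checks and waveform inspection cover the main remaining faults. Immediate analysis limits changes in the syringe. Temperature correction matters because the analyser works at 37 °C while exhaled gas reflects the patient's own temperature, and that is already included.

Patients will still differ in dead space, PEEP and severity, but that variation belongs to the population being described and will be reflected in the confidence intervals. The estimate will apply to stable, paralysed adults with mild or moderate ARDS at this respiratory rate, which is all the study sets out to describe.

I see no weakness that warrants an added measurement or a change in sequence. Run the procedure as drafted and keep the spare effort.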